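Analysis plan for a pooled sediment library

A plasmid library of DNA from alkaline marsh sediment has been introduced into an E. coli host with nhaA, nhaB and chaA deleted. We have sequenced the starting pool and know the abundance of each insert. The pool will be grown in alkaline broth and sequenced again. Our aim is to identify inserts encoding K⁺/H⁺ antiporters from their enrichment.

Enrichment is clearest when ordinary clones cannot multiply. Selection will therefore use pH 8.0 and no added KCl, with harvest at 24 hours. With the standard 87 mM KCl, irrelevant clones would also grow, while tightening selection to pH 8.5 could eliminate the ones we want.

Each litre will contain 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, adjusted only with Tris base. The pool will be expanded without added salts at pH 7.0 to OD600 1.0, diluted hundredfold and selected at 37 °C. Inserts will be ranked by final read fraction divided by starting fraction.

These conditions are unproven for pools, so separate control cultures must pass before sequencing. Empty-vector and Na⁺(Li⁺)-only strains must fail at pH 8.0, a known K⁺/H⁺ strain must grow, and all must grow at 7.0. Otherwise we will use the gentlest discriminating pH within 7.5–8.5.

Hits will be retested singly and confirmed in everted vesicles. Promising genes that drop out will be tried with 87 mM KCl, since they may need more potassium.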